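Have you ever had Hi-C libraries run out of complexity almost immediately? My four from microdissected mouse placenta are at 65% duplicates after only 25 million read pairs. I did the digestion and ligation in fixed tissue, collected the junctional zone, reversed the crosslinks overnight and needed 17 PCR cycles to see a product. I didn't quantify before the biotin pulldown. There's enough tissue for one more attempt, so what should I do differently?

Needing 17 cycles and getting 65% duplicates points to too few molecules entering PCR, roughly nine million here, so deeper sequencing won't help much. Too little captured tissue is likeliest, followed by extraction losses, then poor digestion, biotin fill-in or ligation.

Rehearse on leftover labyrinth or decidua, measuring DNA by Qubit after extraction and before pulldown. Low initial yield calls for more sections or more thorough proteinase K digestion. A large drop calls for fewer cleanups and low-bind tubes. If yield is good, check digestion and ligation by fragment size, and replace the biotin nucleotide and ligase buffer. MboI can digest poorly in fixed sections thicker than about 10 µm. The limit in placenta may differ, so if yours were thicker, check whether 8 to 10 µm sections digest better with your enzyme.

For the final attempt, aim for 100 ng if available, prepare libraries on the beads, amplify all of them and set cycles by qPCR. If material remains limiting, pool within groups and settle for compartment analysis.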